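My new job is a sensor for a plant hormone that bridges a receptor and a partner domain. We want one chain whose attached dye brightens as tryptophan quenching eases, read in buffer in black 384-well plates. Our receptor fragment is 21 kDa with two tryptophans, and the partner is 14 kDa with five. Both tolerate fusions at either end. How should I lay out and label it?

The parts can be strung together in several ways, while the signal depends on two of them touching. With any effect that short in range, position in the chain helps decide how much there is to switch off. And only the portion that the ligand switches off becomes signal.

The partner is my better supply of quenchers. Putting the receptor first would probably leave the dye less quenched, and I might dismiss a usable pair as unresponsive. Compensating with a linker dye is tempting, since double labelling helps some antibody sensors. But it weakens rapamycin sensors, possibly because the dyes quench each other whether or not ligand is bound. For my pair, both points are suspicions.

I'll start with a single N-terminal ATTO520, an eight-residue flexible spacer, the partner, a fifteen-residue flexible linker and the receptor, purified through a C-terminal tag. If there's a structure, I'll check that the partner's tryptophans are accessible. Comparing the reverse order, with and without saturating hormone, should settle the ranking. Both versions get one dye, because further quenching is useful only if binding lifts it.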